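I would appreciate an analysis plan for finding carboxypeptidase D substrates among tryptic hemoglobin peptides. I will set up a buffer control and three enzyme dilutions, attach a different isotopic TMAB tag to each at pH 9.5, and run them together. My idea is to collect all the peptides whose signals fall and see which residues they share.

Counting every fall could put false substrates into your residue profile. In practice, TMAB-labeled peptides containing Cys, Tyr or His shift between channels without tracking dose. Drop them all, unmodified versions included, and tally them. This is a reasonable working filter, though not one proven better than using the full set. For the other hemoglobin peptides, calculate 1 − (enzyme signal / control signal), looking for the greatest loss with the most enzyme, and exchange tags between replicates. Base your profile on those peptides, and list the three omitted residues as untested.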